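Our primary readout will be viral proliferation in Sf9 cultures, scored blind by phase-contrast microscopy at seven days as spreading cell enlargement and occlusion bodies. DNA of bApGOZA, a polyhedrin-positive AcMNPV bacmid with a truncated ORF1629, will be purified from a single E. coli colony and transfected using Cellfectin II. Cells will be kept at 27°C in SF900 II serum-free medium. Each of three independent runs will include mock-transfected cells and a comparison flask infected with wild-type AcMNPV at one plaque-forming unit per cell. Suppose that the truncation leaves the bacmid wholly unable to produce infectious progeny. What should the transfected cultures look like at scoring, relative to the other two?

Because the bacmid is polyhedrin-positive, occlusion bodies alone would not distinguish it from stray wild-type virus, and seven days would allow a small inoculum to spread. There is, however, little opportunity for one to enter. The DNA comes from a single colony of E. coli, in which baculovirus cannot propagate, and no intact ORF1629 is supplied to rescue it. Carryover from the comparison flask would require a handling lapse, to which the mocks are also exposed, and is unlikely to recur in three independent runs.

The transfected cultures should therefore look essentially like the mocks, with small, evenly sized cells growing to confluence and no spreading infection. Scattered cells that took up DNA may enlarge or form occlusion bodies, since viral genes can be expressed without infectious progeny, but they will not seed expanding foci. Any mild lipid toxicity should be shared with the mocks. The wild-type flask should show arrested growth, swollen nuclei packed with occlusion bodies, and extensive detachment and lysis. The bacmid cultures will be scored negative for proliferation.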